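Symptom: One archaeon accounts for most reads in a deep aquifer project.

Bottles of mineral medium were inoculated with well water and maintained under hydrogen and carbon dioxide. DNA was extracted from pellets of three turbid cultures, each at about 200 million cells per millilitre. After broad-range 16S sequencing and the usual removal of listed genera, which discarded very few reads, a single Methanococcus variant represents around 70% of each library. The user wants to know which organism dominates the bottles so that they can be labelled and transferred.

Likely explanation: Methanococcus has grown well in the bottles, and the sequencing result can be taken at face value.

Had these reads come directly from a filter holding a few cells from the well, more evidence would be needed. At very low biomass, DNA picked up during extraction can form a large part of the library. It sometimes includes methanogens, and removing listed genera will generally leave them behind, since those lists grew out of bacterial surveys. One would then have to sequence blanks with archaea-detecting primers before claiming residence, however suitable the water chemistry looked.

These extracts came from turbid cultures. Every millilitre supplied about 200 million cells, so laboratory traces are far too small to explain the leading sequence. The question also concerns only what is in the bottles.

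What to do:

1. Check the sample identifiers and the standard run report, including read depth and the usual controls.
2. Make sure that the leading variant passed quality and chimera screening.
3. Search it against a curated 16S database. Stop at the genus if several species match about equally well, as often happens with short amplicons.
4. Record its share in each bottle along with the other abundant taxa. Treat the percentages as approximate, because organisms differ in gene copy number and amplification efficiency.
5. Label each bottle "Methanococcus-dominated enrichment", adding the inoculum, medium, date and passage number. Avoid calling it pure, since other organisms contribute nearly a third of the reads.
6. Transfer the cultures into fresh anoxic medium by the normal procedure, and retain the parent bottles until the new ones have grown.

There is no reason to delay the transfers for extra blank sequencing. As with any enrichment, the proportions describe what the medium favoured and do not measure abundance in the aquifer.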